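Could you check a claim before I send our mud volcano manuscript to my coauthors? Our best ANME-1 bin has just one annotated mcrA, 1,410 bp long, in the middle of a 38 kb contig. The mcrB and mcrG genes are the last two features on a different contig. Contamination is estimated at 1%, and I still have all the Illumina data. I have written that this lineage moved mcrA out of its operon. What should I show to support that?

First search the unannotated DNA after mcrG, right through to the last base of the contig. Run blastx against a full-length ANME-1 McrA, or blastn against its gene if the stretch is tiny. You may find the start of another mcrA. Gene callers can skip such remnants, so your protein file cannot answer this.

Your annotated gene is about 300 bp short despite sitting far from either contig end. That fits an extra, truncated copy found in some ANME-1. Look on either side for XerC/XerD-type tyrosine integrases, possibly accompanied by COG4090 genes.

Next, place any remnant and your gene on a full-length reference. Halves of one gene should complement each other, whereas separate loci can cover the same positions with different neighbors. Verify the junctions in your reads and assembly graph, and check that both contigs look like ANME-1 at similar depth.

If remnant and integrases both appear, replace your claim with "a probable mcrBGA operon broken during assembly, plus a separate truncated mcrA." If there is too little DNA to search, leave the count open. Precedent comes only from metagenomic bins, so confirm by PCR if you can.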